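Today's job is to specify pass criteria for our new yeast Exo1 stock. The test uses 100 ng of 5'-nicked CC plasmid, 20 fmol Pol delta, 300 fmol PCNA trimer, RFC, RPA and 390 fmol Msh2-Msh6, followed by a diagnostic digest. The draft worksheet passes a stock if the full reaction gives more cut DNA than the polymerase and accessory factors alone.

I will judge Exo1 against the tube containing Msh2-Msh6 without nuclease. Our Msh2-Msh6 to PCNA ratio is 1.3, so that tube should be almost blank: Msh2-Msh6 shuts down Pol delta strand displacement through its PCNA interaction, without needing the mispair. The worksheet therefore compares against background that largely disappears, and could reject good enzyme. I expect displacement product with one slow, flap-bearing fragment from polymerase alone, next to nothing after Msh2-Msh6, and recovery with Exo1. Passing will mean clear recovery with both fragments at their proper sizes.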